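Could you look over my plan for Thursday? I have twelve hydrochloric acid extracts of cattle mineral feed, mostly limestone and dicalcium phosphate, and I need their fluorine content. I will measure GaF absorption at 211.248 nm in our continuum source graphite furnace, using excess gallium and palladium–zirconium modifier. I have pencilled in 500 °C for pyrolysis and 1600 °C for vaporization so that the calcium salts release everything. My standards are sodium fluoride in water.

Keep your pyrolysis setting, but plan on vaporizing near 1300 °C. With gallium and modifier present, that is enough to make GaF efficiently. Going to 1600 °C lets otherwise harmless calcium cost you around a fifth of your recovery, probably through CaF formation, and it enlarges the false signal from phosphate. Standards in water will show neither problem.

Begin Thursday by stepping a standard and one extract from 1000 to 1600 °C, and choose a temperature slightly past the peak response. There, compare fluoride recovery with and without each interferent at your feed's levels. Do not skip this, because little is established for heavy calcium loads.

Next, bring each extract to roughly 0.1 mg/L fluoride. Measure a blank, the sample and an equally diluted portion containing an extra 0.1 mg/L, keeping below about 0.4 mg/L. Using integrated absorbance, the diluted concentration is 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample).

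Phosphate can still inflate readings at 1300 °C, even with spiking, so dilute further wherever the background looks crowded. Finally, check several extracts with a fluoride electrode.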